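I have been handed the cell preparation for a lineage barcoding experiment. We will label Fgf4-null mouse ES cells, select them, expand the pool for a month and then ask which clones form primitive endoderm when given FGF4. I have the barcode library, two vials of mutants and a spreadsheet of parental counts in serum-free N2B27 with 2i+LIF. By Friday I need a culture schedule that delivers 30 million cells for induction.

My first thought was to copy the parental schedule, since losing FGF4 ought not to matter with MEK inhibited. But these mutants can proliferate far more slowly over prolonged serum-free culture in 2i+LIF, and a month of that could leave me badly short.

So I will grow them with 10% fetal bovine serum from the thaw, on fibronectin, keeping 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. The serum must come out at least one day before induction, because its signals could blur the response to FGF4. Any parental control gets the same serum history.

Even with serum, I cannot borrow the spreadsheet's growth rate. I will measure F, cells harvested over cells seeded, and split no thinner than 1:F. With k passages left, I need at least 30 million/F^k cells, and more if barcode coverage demands it.

The warning rests on one laboratory's experience in one background, so I will plot cumulative doublings all month. I will also freeze part of the pool straight after selection.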